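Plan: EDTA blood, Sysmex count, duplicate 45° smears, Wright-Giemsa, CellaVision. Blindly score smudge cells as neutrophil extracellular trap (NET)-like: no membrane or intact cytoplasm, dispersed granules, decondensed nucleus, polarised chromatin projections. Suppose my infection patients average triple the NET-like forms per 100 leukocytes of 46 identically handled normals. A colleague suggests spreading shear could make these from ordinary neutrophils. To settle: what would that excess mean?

Your colleague is right that spreading can rupture leukocytes and drag out their chromatin. To explain your result by technique, though, the patient films would have to be spread differently enough to triple the yield. Both groups get the same anticoagulant, angle and handling, so damage to ordinary neutrophils is already represented in your normal baseline. Your criteria also ask for decondensation and dispersed granules, which excludes many simple crushed cells. Differences in haematocrit can alter film thickness, but are unlikely to produce an effect that large, and agreement between duplicates will show how much spreading contributes.

Shear could still be the final step that breaks open neutrophils already activated or partway through NET formation. That would be a biological difference in the patients' cells, revealed by a standard stress. It limits what you can say about whether the structures existed in the circulation, but it leaves the association with infection intact.

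The denominator deserves a quick calculation too, because infected patients usually have more neutrophils per 100 leukocytes. As a rough estimate, going from 60% to 85% neutrophils would give a 1.4-fold rise with no change in the individual cells. That falls well short of threefold, leaving about a doubling per neutrophil. Your Sysmex differential lets you make this adjustment directly.

I would read the excess as a real, infection-associated increase in neutrophils that have formed, or readily form, NET-like remnants. It is consistent with increased NET formation, and shear acting on ordinary neutrophils is an unlikely explanation. Go ahead, report the counts per 100 neutrophils as well as per 100 leukocytes, and keep the term NET-like. To call them NETs outright, you would need to show citrullinated histone H3 and myeloperoxidase or elastase on the projecting DNA.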